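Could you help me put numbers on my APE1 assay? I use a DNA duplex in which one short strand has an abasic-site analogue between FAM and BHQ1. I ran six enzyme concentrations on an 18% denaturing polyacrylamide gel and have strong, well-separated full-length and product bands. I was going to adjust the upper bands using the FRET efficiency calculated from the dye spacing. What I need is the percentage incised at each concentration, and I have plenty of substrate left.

Leave out the spacing calculation, because it could make your incision percentages far too small. It assumes a working quencher, whereas BHQ1 can become largely ineffective during denaturing PAGE. Mole for mole, your upper band could give over half the light of the lower one. This probably reflects chemical modification, but the evidence is limited, so measure the ratio for your own substrate.

Digest one portion until no full-length strand remains. Rerun your samples with that digest and an equimolar untreated portion, adding an inactive-enzyme control to confirm where intact DNA migrates. Image before any staining and remove the background from each band.

Now set f equal to the digest's product intensity divided by the untreated portion's intensity. For each reaction, percentage incision is 100 × lower/(lower + f × upper). Keep the correction even if f is only about two, since at that value a half-incised sample would otherwise read as two-thirds incised.

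Finally, compare lower + f × upper across equal loads. It should be independent of enzyme concentration. If the strong upper bands make you doubt the probe, test its quenching in solution.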